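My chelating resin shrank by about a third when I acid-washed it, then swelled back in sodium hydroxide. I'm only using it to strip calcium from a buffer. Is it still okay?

Yes, it's fine. Chelating resins, particularly iminodiacetate types such as Chelex, normally shrink that much in acid. Protonation removes most of the charge on the binding groups, so the beads hold less water. Sodium hydroxide reverses this, and the swelling shows that the resin is back in the sodium form, which is what you want for removing calcium.

The main thing to deal with now is leftover alkali, since freshly regenerated resin can push your buffer's pH up considerably.

- Rinse with about five bed volumes of ultrapure water, then equilibrate with your buffer until the pH coming out matches the pH going in. Water alone brings it down very slowly. If your buffer is dilute, starting with a few bed volumes of a stronger stock saves time.

- Work at about pH 6.5 or above if you can, because calcium binding weakens in acid.

- For batch treatment, use roughly 5 g of resin per 100 mL, mix gently for an hour and filter. A rocker is better than a stir bar, which grinds the beads.

- For the lowest residual calcium, pass the buffer slowly through a column and discard the first two or three bed volumes. Repack the bed if the shrinking and swelling left cracks, since liquid will take those shortcuts, and leave headroom for future regenerations.

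- Collect and store the buffer in acid-rinsed plastic, as glass can release calcium. Recheck the pH, and add any magnesium or other divalent metals afterwards, because the resin strips those too.

When calcium eventually starts getting through, regenerate with two bed volumes of 1 M hydrochloric acid, five of water, two of 1 M sodium hydroxide and five more of water. You'll see the same volume change each time.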